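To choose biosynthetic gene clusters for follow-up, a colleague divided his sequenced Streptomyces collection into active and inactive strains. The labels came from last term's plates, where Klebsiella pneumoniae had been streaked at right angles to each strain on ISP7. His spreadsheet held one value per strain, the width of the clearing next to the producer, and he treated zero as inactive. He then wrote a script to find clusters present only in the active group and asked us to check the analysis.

The labels need checking before the script does. Klebsiella can grow right against Streptomyces on ISP7 while being inhibited farther along the streak. Such a strain scores zero and enters the inactive group. The script then rejects every cluster it carries, so one wrong label could remove the very cluster he wants.

He should mark all zeros as unresolved and rebuild the labels.

1. Retrieve the plates or photographs. They can settle a label if they show the full streak and an evenly grown, producer-free control.
2. Otherwise, repeat the assay. Swab a 0.5 McFarland suspension uniformly in the longest streaks that fit, about 2 cm apart, marking both ends. Treat replicate control plates of the same medium and age identically.
3. Divide every streak into normal, impaired and absent growth, counting thinning only when it exceeds the variation among controls.
4. Measure where each stretch begins and ends from the producer's edge. Its length is the end minus the beginning. Give summed complete inhibition and summed partial inhibition their own columns.
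5. Flag better growth near the producer than beyond it, noting whether it is confluent or made of isolated, possibly resistant colonies.
6. Repeat flagged strains with fresh inoculum and a reversed stroke. An inhibited region should hold its position relative to the producer, whereas a shortage of cells moves to the end of the stroke. Extract dilutions can help confirm that a compound is responsible.

He can then rerun the comparison, counting reproducible inhibition anywhere as active and reserving inactive for streaks that match the control throughout. Evidence for this paradoxical pattern is narrow and its explanations are untested, so he should infer neither potency nor a shared mechanism from it.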